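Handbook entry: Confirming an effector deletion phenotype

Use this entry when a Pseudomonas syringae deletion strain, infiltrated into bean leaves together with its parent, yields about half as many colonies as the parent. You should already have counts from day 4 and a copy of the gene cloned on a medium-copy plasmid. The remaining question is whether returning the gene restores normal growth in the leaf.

1. **Inoculate enough plants for two weeks.** Plasmid rescue can lag far behind the defect, so repeating only day 4 can miss it.
2. **Harvest during rapid wild-type growth, early plateau and late, symptomatic plateau.** At 5 × 10⁴ CFU/ml, use days 4, 7 and 14. Declare the last primary beforehand to prevent selective reporting.
3. **Use the native promoter first.** Constitutive expression can fail to rescue or impair growth.
4. **Compete mutant and complemented mutant separately against wild type, 1:1.** Sample both each time, with at least three replicates in each of three experiments, because rescue counts only while the mutant remains attenuated.
5. **Analyze the log competitive index.** The index, leaf test/wild-type ratio divided by inoculum ratio, corrects for uneven mixing.
6. **Compare the complemented index with the mutant's and with 1.** Significantly exceeding the mutant shows rescue, which is partial if still below 1. Report confidence intervals, since noise can mimic full rescue.
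7. **Check plasmid retention and an empty-vector control.** These show whether late samples are usable.

Evidence for this timing is limited, so confirm it for each gene.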